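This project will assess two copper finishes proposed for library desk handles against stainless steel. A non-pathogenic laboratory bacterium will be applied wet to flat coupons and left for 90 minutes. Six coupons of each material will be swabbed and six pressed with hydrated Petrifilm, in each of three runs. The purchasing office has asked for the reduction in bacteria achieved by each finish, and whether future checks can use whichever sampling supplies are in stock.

A single reduction calculated from all coupons would depend heavily on how they happened to be sampled. On copper, contact film can yield 100–1,000 times more colonies than swabs, although the two nearly agree on steel. Injured cells probably recover on gel but die during rubbing and vortexing. We will therefore never pool methods or apply steel recovery efficiencies to copper.

**Sampling.** Each coupon will be sampled once, over the same area, with matched exposure time, medium and incubation. A pilot will establish loadings that give countable films.

**Blank plates.** We will plate all the liquid from copper swabs and enlarge the area for all groups if blanks are common. Zeros will be recorded as below detection. Gaps and reductions calculated using that detection limit will be reported as lower bounds.

**Efficacy.** For each finish, method and run, we will calculate mean log10(steel count) − mean log10(copper count), then report the average and spread across runs. The swab value will be identified as closer to standard efficacy tests, and the film value as including more recoverable cells.

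**Difference between methods.** For each material, we will calculate G = mean log10(film count) − mean log10(swab count). G(steel) represents ordinary collection differences. G(copper) − G(steel) estimates the copper-specific effect and will be reported separately for each finish.

**Checks.** A large G(steel) will prompt a review of collection technique. Liquid from additional swabs will be split between film and agar to test for a medium effect, although matching media is unlikely to close the gap.

**Future monitoring.** We will recommend keeping to one method. Any conversion will require G measured on that finish under comparable conditions.

**Limits.** The expected gap rests on few strains and products, and revival is inferred. Handles in use may show smaller gaps, which sampling by both methods after installation can check. Neither count will be presented as a measure of transfer to hands.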